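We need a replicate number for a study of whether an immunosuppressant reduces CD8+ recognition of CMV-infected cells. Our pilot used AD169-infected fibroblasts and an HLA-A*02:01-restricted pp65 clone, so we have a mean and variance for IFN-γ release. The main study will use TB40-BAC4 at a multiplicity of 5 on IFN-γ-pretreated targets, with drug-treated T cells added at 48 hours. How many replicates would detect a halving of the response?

Establish that there is a response to halve before calculating anything. In your design, even untreated T cells may give background readings, and extra replicates cannot fix that. You could wrongly conclude that the drug does nothing.

Your pilot probably benefited from AD169's unusually large pp65 supply. TB40-BAC4 is missing US2, US3 and US6, yet its US11 apparently suffices when antigen is more limited, despite IFN-γ pretreatment.

Run a drug-free TB40-BAC4 pilot, washing the targets and assaying supernatants undiluted. Include uninfected, peptide-loaded and AD169-infected cells of the same line, and confirm infection with IE-1 staining. Express the signal as (infected − uninfected) / (peptide-loaded − uninfected).

Experience differs across labs, so test addition time, virus dose and effectors separately with one stock. Engineered pp65-specific cells in continuous co-culture from infection can respond. If the epitope is negotiable, try an HLA-C*07:02-restricted IE-1 clone on fibroblasts carrying that allotype.

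Once a condition is reproducibly positive, use half its background-subtracted mean as the difference to detect, and its between-experiment variance for the power calculation.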